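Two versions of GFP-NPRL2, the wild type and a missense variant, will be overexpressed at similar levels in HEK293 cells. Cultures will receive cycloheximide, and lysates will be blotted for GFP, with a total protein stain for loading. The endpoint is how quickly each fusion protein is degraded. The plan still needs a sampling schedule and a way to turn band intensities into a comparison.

The standard choice is a short cycloheximide chase with a decay fit, and it suits this study. The drug causes trouble when mTORC1 activation is attributed to amino acid buildup, since unstable proteins are disappearing at the same time. Here that disappearance is the endpoint, and stopping replacement is what makes it measurable.

We will harvest at 0, 15, 30, 60, 120 and 180 minutes. Sampling is concentrated early because the overexpressed fusion can decline noticeably within half an hour. A vehicle culture collected at the last time point will show whether expression otherwise holds steady.

Each GFP band will be measured within the detector's linear range, divided by its lane's total protein, and expressed as a fraction of the starting value. We will fit the natural logarithm of that fraction against time, excluding bands indistinguishable from background. If the plot is approximately straight, with slope −k, the half-life is ln(2)/k. Otherwise, we will compare the fractions remaining directly.

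We will proceed with independent replicate chases and report the stability of each overexpressed fusion.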